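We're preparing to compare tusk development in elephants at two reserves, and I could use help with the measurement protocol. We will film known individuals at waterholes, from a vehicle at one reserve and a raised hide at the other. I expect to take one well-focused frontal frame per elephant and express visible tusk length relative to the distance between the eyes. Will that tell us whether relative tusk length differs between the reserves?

A tusk pointing partly towards the camera looks shorter even in perfect focus, so your different camera heights could create an apparent difference between reserves. Match the heights if possible. Then compare many frames per elephant and measure the frontal view with the tusk most perpendicular to your sightline. Judge by pose, since picking the longest reading also picks up favourable noise.

Check about 40 elephants across both sites. Working blind in shuffled order, measure the first acceptable frame twice and an independently chosen best frame once. If frames differ no more than repeats, one acceptable still will serve. If differences are larger but balanced, average several good frames. If best-frame ratios are consistently higher, keep searching for every elephant.

Is this certain to fix the problem? No. In aerial footage of female and young Pacific walruses, changing frames alters about a third of fine tusk-based age assignments, but that figure cannot be assumed for elephants. Your best available view may also remain tilted, especially with curved tusks.

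Record video from matched heights and run the check before comparing reserves.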